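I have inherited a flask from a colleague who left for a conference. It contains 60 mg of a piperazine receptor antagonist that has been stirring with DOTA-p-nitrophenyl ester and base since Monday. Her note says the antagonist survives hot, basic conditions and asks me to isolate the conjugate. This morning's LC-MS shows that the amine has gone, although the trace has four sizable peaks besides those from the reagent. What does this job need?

Before booking the column, I should ask whether those peaks are all my compound. This reagent can leave the conjugate with one, two or three p-nitrophenyl groups attached to the chelator, each adding 121.02 Da. Collecting only the expected mass would send that material to waste. If I find this ladder, I will hold the flask, base still present, at 70 °C with stirring for about three hours, since the groups come off with heat. Once a fresh injection shows the ladder collapsing into product, I can run the HPLC.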